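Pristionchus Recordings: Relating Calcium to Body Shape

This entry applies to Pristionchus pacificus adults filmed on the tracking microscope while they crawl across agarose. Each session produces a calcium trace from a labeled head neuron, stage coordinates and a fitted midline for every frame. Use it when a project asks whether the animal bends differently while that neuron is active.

Always measure undulation and turning separately before reporting no effect. In C. elegans their amplitudes tend to move oppositely, concealing changes in total bending. Signed averages and phase tests can also fail when a change has no consistent side or timing within the stroke. The neural evidence rests on one C. elegans cell, so step 5 is essential in this species.

1. Convert each midline to roughly 24 signed inter-segment angles, θ. The signs preserve the wave's shape.
2. Compute principal components, or eigenworms, from wild-type Pristionchus postures spanning travel and turning. Keep them fixed across groups so that everyone measures the same thing.
3. Calculate u = (θ·e₁)e₁ + (θ·e₂)e₂ and r = θ − u. This is the key step, because it isolates the regular wave from turning. Retain all of r, since turns spread over several components.
4. Record U = Σ|uᵢ|, T = Σ|rᵢ| and total bending, Σ|θᵢ|. The total needs its own calculation because u and r can oppose each other within a segment.
5. Verify that four components capture around 85% of the variance or more, that u shows travelling waves with frequency tracking speed, and that T increases with path curvature. Otherwise, the split may not suit this gait. Review large-T images, because midline errors end up in r.
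6. Select forward crawling. Handle backing and resting separately, as either may bring large calcium signals.
7. Average the three measures around calcium peaks, even when session-wide correlations are negligible, because those can dilute brief effects. Begin with windows of one to two seconds and match them to the transients.
8. Replicate across individuals, and run time-shifted and calcium-insensitive controls to expose chance alignment and motion artifacts.
9. Report opposing changes as one shift in bending type, since the modes are already linked. They do not show that the neuron causes it. If neither mode changes, say so.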